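A process that has been switched off may keep running strongly enough to mislead.

In cultured cells, the inhibitor LDN-193189 abolishes SMAD1/5 signaling triggered by one growth factor, BMP, yet only weakens that triggered by another, TGF-β. A block verified in one condition can thus be incomplete in another.

Yeast that strongly secrete a protein under methanol control can stain fully on a blot without methanol. Probably a little expression accumulates until the stain saturates. Both cases have a baseline wrongly assumed to be empty.

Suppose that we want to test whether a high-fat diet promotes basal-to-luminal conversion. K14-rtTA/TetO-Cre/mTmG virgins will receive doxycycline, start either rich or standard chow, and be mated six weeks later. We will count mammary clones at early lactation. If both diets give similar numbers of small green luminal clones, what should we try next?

Here too an off state is trusted under new conditions, where leftover activity could supply the signal.

| Case | Assumed off | Why it can mislead |
|---|---|---|
| Cells | Inhibited signaling | The stimulus changes |
| Yeast | Uninduced promoter | Product probably accumulates |
| Gland | Uninduced Cre | Pregnancy intervenes, and marks persist |

The mechanisms differ, but the pattern warns that background could pass for conversion on both diets and obscure a real difference.

This driver can label luminal cells during pregnancy without doxycycline, despite exclusively basal labeling in virgins. Before extending the diet, add never-induced, triple-transgenic mice to each arm, matching stage and parity. Count luminal clones per amount of epithelium in each mouse, subtract the never-induced mean within each diet, and compare what remains. If nothing does, attribute the clones to probable leak.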